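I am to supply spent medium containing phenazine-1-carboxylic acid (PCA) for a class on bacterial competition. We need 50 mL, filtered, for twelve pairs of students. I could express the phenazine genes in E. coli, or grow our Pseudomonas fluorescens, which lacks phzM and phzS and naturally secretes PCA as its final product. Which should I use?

Harvesting a pyocyanin precursor from a Pseudomonas without phzS sounds familiar. Relying on an interrupted pathway is risky, because the intermediate needn't collect behind the break. P. aeruginosa phzS mutants can fail to supply the methylated intermediate, 5MPCA, for reasons unknown. Reports conflict, so anyone wanting that compound should check by LC-MS. Its alternative source is E. coli with phzA-G, phzM and late-frameshifted phzS, grown at 30 °C under selection, with 5 mM dithiothreitol added to the filtrate.

But that difficulty requires an intermediate that I am hoping to trap. Nothing is interrupted in my strain. Its pathway ends at PCA, which it already exports, and PCA is all the class needs. Cloning would gain me nothing. I'll grow the P. fluorescens in its usual production medium, spin it down and filter the 50 mL.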